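Reading quickly, I'd have blamed contamination on printed gene-delivery arrays on too little washing. Each dried island is meant to give its cells one construct, yet rinsing around seeding can increase mixing, possibly by sweeping vector or loosely attached cells next door. The evidence is thin, but I take the general warning: a pattern can record where force moved things.

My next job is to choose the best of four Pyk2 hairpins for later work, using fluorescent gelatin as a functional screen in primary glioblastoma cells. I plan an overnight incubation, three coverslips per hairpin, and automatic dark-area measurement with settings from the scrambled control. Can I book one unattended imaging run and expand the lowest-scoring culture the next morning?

My deposited material is gelatin, and the force would come from the cells themselves. If a hairpin makes them drag the coating away, the software will credit them with digestion. I could discard an effective hairpin because it scores high. Unlike a rinse, this force can't simply be omitted, so I have to recognise its marks.

Pyk2 knockdown can make these cells wrinkle and rip gelatin even when control coverslips look fine, probably because they contract more strongly. I'll keep all four cultures going and reserve a day for blinded review of raw gelatin and phalloidin images. Sharp holes beside bright, crumpled gelatin get their own score. Holes and folds come out before background estimation and thresholding, and I'll count nuclei only in the retained regions. Since exclusion may remove the most affected cells, I'll compare rankings with and without it. Any hairpin whose tears I can't distinguish from digestion stays unranked.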